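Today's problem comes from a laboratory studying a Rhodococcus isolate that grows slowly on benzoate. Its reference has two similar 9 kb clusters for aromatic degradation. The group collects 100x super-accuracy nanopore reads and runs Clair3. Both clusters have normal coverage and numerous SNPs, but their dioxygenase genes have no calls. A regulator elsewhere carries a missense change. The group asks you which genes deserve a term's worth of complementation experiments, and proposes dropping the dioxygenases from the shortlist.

Before you drop either gene, reconstruct each cluster from reads that run well into its unique flanking DNA. Those flanks tell you where a read belongs. Without them, reads from long, variant-rich copies can settle on the wrong one. A real mutation then appears in only part of the pileup, and a haploid caller may pass over it. Coverage looks fine because reads travel both ways, and nearby SNPs may still be called. You could spend the term on the regulator while the cause sits in a dioxygenase.

To do this, first find the boundaries. Align the reference against itself using `nucmer --maxmatch --nosimplify`, then run `show-coords -rTH -I 60`. Remove each region's match to itself and merge the remaining intervals.

Next, count variants in 100 bp windows and flag repeats that exceed the genomic background. Include uncalled pileup differences, or you will underestimate the density. Examine base counts along every copy, using single-copy DNA as your measure of noise. Be especially suspicious of a mixture in which one base belongs to the sister cluster.

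Then call again with Medaka, choosing the model for your basecaller. It can recover these variants, whereas most other callers tend to repeat the omission. Evidence for that advantage is thin, and there are no established length or identity cutoffs for the problem.

Now gather your anchored reads, ideally anchored at both ends, and count them. A de novo assembly spanning each cluster also serves. This remedy is reasoned from the mechanism, so check that the mixtures actually clear before comparing each consensus with the reference. Persistent mixtures should make you consider additional copies or an impure culture.

Most repeats are called correctly, so judge these loci individually. Exclude a dioxygenase coding change only when that copy's own reads support the reference almost uniformly. Otherwise, record it as uncalled and unresolved, and keep it on the shortlist.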